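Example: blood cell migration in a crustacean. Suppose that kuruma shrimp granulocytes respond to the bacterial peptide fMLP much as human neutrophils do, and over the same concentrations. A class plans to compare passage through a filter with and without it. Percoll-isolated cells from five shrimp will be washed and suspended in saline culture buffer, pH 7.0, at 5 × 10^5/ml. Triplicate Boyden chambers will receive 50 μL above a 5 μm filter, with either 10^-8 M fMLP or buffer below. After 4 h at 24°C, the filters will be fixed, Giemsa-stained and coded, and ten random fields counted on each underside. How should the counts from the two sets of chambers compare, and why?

The fMLP filters should carry more cells on their undersides. Human neutrophils migrate strongly towards 10^-8 M fMLP, so similarly responsive shrimp granulocytes should follow the peptide through the pores, while buffer gives only background migration.

Could the peptide simply be making cells wander faster? It does stimulate random movement as well, but that would also send more cells through, adding to the difference. Separating the two effects, using equal fMLP on both sides, would matter only if the class wanted to measure how much of the increase was directional. Their comparison concerns total passage, so the expectation holds: counts should be higher with fMLP than with buffer.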